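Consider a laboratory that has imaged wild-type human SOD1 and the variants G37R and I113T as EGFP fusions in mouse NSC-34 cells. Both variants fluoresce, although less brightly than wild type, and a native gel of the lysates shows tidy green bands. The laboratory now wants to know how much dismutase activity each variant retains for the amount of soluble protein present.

Begin by replacing EGFP with tdTomato. On 7.5% Tris-glycine native gels, SOD1-EGFP migrates too near mouse SOD1 for accurate densitometry, because mobility reflects charge and shape as well as mass. The host enzyme is invisible in fluorescence scans but adds to the activity stain, which should flatter dim or weak variants most. SOD1-tdTomato separates well enough to measure. Keep the EGFP constructs for microscopy and denaturing immunoblots.

1. Transfect the tdTomato fusions, including an inactive one such as G85R, and leave one culture untransfected. If treatments will be compared, pool and replate each construct's cells after six hours.
2. At about 48 hours, lyse in cold 100 mM Tris, pH 7.5, containing 0.1% Triton X-100 and protease inhibitors. Clear the lysates.
3. Load native samples on a 4.5% stacking and 7.5% resolving gel, both at pH 8.8. Run at 4°C, using 60 V for 30 minutes and then 125 V for 2.5 hours.
4. Record fluorescence, stain that gel with NBT/riboflavin, and align the images.
5. Confirm that neither control clears the stain at the fusion positions, and otherwise alter the gel percentage or run length. This matters because support for the tag choice is qualitative and limited to one cell line and gel system.
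6. Use a dilution series to select a loading at which both signals are linear.
7. Locate fusion monomers, dimers and oligomers. Mutants can be largely monomeric, so dimers alone may represent little of the protein.
8. Divide background-subtracted fusion clearing by the matching fluorescence, omitting the host band and using the same species throughout. Normalize to wild type on that gel, and report the dimer fraction separately.

The result is activity per soluble fusion, which depends on copper loading and so does not measure intrinsic catalysis. Cells expressing the wild-type fusion and treated with 0.5 µM CuATSM provide a positive control.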